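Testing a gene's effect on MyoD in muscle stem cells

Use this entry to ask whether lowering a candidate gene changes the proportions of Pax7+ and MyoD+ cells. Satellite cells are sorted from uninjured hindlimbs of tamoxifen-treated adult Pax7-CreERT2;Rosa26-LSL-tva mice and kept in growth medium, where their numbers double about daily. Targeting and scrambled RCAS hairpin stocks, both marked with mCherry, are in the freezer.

1. Use ordinary infection in the dish. RCAS's preference for division matters when cells must stay quiescent in intact muscle. There, repeated tail-vein dosing can work, although mixed results across labs make a pilot necessary. These cultures are already dividing.
2. Add targeting or scrambled stock to matched subconfluent wells, so cells keep cycling while the vector integrates.
3. After about three days, check mCherry and target expression to confirm delivery and knockdown.
4. Compare Pax7+ and MyoD+ fractions among labeled cells. Expect abundant MyoD in controls, because growing myoblasts normally express it.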